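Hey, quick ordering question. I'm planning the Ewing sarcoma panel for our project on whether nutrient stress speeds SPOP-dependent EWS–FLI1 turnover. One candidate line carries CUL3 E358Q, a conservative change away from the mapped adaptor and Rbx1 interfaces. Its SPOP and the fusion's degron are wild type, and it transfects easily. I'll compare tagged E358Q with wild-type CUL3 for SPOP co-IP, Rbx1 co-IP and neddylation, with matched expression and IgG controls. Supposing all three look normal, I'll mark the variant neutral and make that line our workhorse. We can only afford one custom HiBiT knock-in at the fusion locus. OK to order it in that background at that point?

What you need from this background is normal SPOP-dependent turnover, so I'm asking whether your three assays establish that. Wild-type SPOP and an intact degron remove the obvious recognition problems, while matched expression and IgG controls take care of the usual co-IP artifacts. Normal results would persuade me that E358Q assembles and gets neddylated.

That still leaves the work the assembled ligase has to do. CUL3 must position the substrate relative to the ubiquitin-loaded enzyme, and cycle through deneddylation and adaptor exchange. Residue 358 lies in the scaffold between the adaptor-binding and catalytic ends, where a change could affect geometry or regulation while sparing both interfaces. Glutamate to glutamine preserves size but removes a charge. The disease-causing deletion of CUL3 exon 9, admittedly a much larger lesion, still binds adaptors and Rbx1 and is neddylated, yet compromises substrate degradation.

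I can't say that E358Q is defective, and it may well be a passenger. But a partial defect could pass all three tests and flatten precisely the response you want to measure. Your only knock-in could then suggest that nutrient stress does nothing, and easy transfection hardly offsets that.

So I wouldn't order on those results alone. First deplete endogenous CUL3 in this line, restore resistant wild-type or E358Q at near-native levels, and compare endogenous EWS-FLI1 decay in a cycloheximide chase. Include SPOP knockdown to confirm that the decay runs through your pathway. If both versions support similar SPOP-dependent turnover, place the order. Otherwise, put the HiBiT in a line with wild-type CUL3.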